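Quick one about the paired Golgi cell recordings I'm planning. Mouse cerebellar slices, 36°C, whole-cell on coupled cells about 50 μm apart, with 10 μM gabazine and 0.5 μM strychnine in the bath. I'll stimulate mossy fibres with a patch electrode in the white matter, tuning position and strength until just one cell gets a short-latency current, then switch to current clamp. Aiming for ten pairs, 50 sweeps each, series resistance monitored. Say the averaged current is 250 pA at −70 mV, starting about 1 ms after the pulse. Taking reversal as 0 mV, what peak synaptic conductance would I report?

We start with the driving force. Holding at −70 mV with reversal at 0 mV gives us 70 mV, and conductance is current divided by that. Before dividing, we should check that the current is synaptic and that the voltage is close to what we think it is.

Since these cells are coupled, could we be seeing a neighbour's response through the gap junctions? With a junctional conductance of roughly 1 nS, we would need a 250 mV difference to pass 250 pA, so a clamped partner or a neighbour's subthreshold EPSP cannot supply it. Several unrecorded neighbours spiking together could contribute, but we would expect a spikelet followed by a slow outward current, probably in both recorded cells. A response confined to one cell, starting at 1 ms at 36°C with inhibition blocked, fits direct mossy fibre input well.

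Next we ask how good the clamp is. If we have roughly 10 MΩ of uncompensated series resistance, 250 pA produces a 2.5 mV error, under 4% of the driving force. Filtering by the pipette and dendrites matters more for a fast EPSC and, with some charge escaping through dendritic junctions, could reduce the peak by a few tens of percent. That would matter if we wanted the conductance at the synapses themselves for a model, but it is the ordinary limitation of a somatic measurement and doesn't change what we report.

So we take 250 pA divided by 70 mV and report a peak synaptic conductance of about 3.6 nS, measured at the soma. At this potential it is mainly AMPA receptor mediated, and it describes the whole evoked input, which may include more than one fibre.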